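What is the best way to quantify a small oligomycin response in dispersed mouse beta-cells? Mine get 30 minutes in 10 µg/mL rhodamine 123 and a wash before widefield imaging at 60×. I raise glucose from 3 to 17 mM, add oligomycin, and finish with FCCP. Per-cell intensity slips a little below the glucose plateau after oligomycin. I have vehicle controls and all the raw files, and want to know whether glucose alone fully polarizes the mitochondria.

Most people would normalize each trace to FCCP and test the extra drop against vehicle. That can make an artifact statistically convincing. Quench-mode analysis assumes that only cytosolic fluorescence changes, but oligomycin can also dim mitochondria, which outshine the cytosol tenfold or more. Neither rescaling nor vehicle subtraction separates the two. This is established for insulinoma lines, so check whether it applies to your primary cells.

Use the nucleus as your window on cytosolic dye. Remove diffuse fluorescence with a spatial high-pass filter, and build a maximum projection of all time points. Mark nuclear regions clear of every mitochondrial track. Return to the raw files, subtract background, and express each region relative to its value in 3 mM glucose. Make sure it brightens with FCCP.

Now view the nuclear, filtered mitochondrial, and per-cell curves together. An additional nuclear fall indicates that glucose left room for more polarization. If only the other two fall, the step provides no such evidence, and potential may already be near maximum. Calibrated, nonquenching TMRM provides an independent check.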